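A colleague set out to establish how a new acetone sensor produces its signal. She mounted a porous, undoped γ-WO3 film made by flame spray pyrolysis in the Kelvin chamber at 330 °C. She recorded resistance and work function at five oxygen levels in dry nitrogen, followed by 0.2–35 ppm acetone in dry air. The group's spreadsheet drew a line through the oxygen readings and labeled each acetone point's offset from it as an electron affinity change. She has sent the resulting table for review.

The table depends on an oxygen line that nobody has inspected. On flame-made, undoped γ-WO3, resistance R and work function φ can be related non-monotonically even in dry gas. A spreadsheet will still return a slope, but the size and sign of the resulting offsets will depend on the points included. Molecularly adsorbed oxygen may be responsible, shifting dipoles without a matching resistance change. The evidence is thin, so she should test her own film as follows.

1. Confirm that the chamber gives classical band-bending behavior with SnO2, so that any oddity can be attributed to the sample.

2. Graph R and φ individually against oxygen concentration, adding a return sweep if necessary. Keep the reference only if both increase reversibly and ln R is straight against φ. If either condition fails, show the data without a fit and withdraw the table. This decision matters most, and a good line from another WO3 phase cannot substitute for it.

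3. Analyze the acetone run by itself, after confirming that dosing left the oxygen fraction constant. It may well be log-linear despite a failed reference, and its own slope then says more about transduction. Fit ln(R/R_air) = Δφ/(mkT), taking kT as 52 meV, so that each resistance decade corresponds to 120m meV.

4. Interpret m cautiously. A straight line with m around one is compatible with depletion-controlled transport, although a proportional dipole term could be folded into it. A value far below one suggests that band bending is insufficient, and calls for a noise-floor check and spectroscopy.

5. Quote Δχ = Δφ − m_ref·kT·ln(R/R_air) as a single value only with an independently validated reference slope and an unchanged bulk. Otherwise, give a range over plausible slopes. Simply assuming m_ref = 1 is risky, because underestimating it by 0.25 creates a false affinity decrease of about 30 meV per decade of resistance drop.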